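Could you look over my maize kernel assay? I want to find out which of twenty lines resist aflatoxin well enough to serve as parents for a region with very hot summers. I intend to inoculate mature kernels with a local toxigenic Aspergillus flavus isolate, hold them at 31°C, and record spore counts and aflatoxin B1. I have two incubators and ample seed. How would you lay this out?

Set your second incubator to 35°C and put every line through both temperatures. A line that looks resistant at 31°C can carry tens of times more toxin at 35°C, as much as a susceptible landrace. That loss is known for a single accession and isolate under constant heat. Nobody can yet say how common it is, so test all twenty.

1. Select intact living kernels, and include a susceptible check. A susceptible landrace is useful, because a very susceptible hybrid can make a failed line look tolerable.
2. Adjust moisture to 25% and inoculate at about 350,000 spores per gram.
3. Incubate three 10 g flasks per entry at each temperature for five days.
4. Quantify aflatoxin B1 in every flask. Spore counts can remain low as toxin climbs.
5. Test finalists separately at 31°C, intact and with a cut over the embryo about 1 mm deep and 2 mm long, to expose weakness that whole kernels hide.

Base selection on intact kernels at 35°C. Advance lines that stay low beside a high check, and set aside any that climb far above their own 31°C level toward it.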